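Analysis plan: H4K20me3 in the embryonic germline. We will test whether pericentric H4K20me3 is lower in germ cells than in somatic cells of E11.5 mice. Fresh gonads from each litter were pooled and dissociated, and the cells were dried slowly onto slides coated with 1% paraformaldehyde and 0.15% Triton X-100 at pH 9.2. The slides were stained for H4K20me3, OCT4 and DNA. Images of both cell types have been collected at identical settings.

We considered whether the preparation could create a false difference. That concern applies to routinely fixed tissue sections, where E11.5 germ cells can seem to lack this mark despite normal somatic staining. Such sections require post-fixation for 30 minutes at 37 °C and confirmation in nuclear spreads. Our samples are already drying-down spreads, which give more consistent results. Spreading can extract loosely bound proteins such as HP1, but our target is a histone mark. We will therefore analyse the existing images directly.

1. We will outline intact, separate nuclei using DAPI and classify them by OCT4.
2. We will measure background-subtracted mean H4K20me3 intensity across each nucleus and within above-background regions overlapping dense DAPI staining.
3. For each measure, we will divide the germ cell mean by the somatic mean on the same slide, then summarise these ratios with the litter as the replicate.

A ratio consistently below one, with signal still above background, will be reported as a reduction. Focus size will not count as evidence of loss, because germ cell pericentromeres cluster less.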